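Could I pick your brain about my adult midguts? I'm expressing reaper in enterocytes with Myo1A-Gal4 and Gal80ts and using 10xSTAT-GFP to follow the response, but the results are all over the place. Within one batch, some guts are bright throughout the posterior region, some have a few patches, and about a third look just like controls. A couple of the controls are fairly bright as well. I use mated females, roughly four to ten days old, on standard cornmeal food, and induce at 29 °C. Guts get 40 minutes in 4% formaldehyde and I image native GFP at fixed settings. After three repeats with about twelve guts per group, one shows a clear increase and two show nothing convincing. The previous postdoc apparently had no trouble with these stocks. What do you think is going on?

My best bet is uneven reaper induction on top of a variable baseline. STAT activity rises with age, bacterial load and stress, which would explain the bright controls, while the dark experimental guts suggest that some flies never ablated or were sampled outside the response.

Check genotypes first. If a parent stock carries a floating balancer or has lost a component, some progeny won't be able to respond. Score the markers, recross with reliable virgins, and test the driver with UAS-RFP at 18 and 29 °C. That also reveals patchy expression or failing Gal80ts.

Next comes timing. Rear at 18 °C, since leaky reaper can select for weak expressers, then shift into prewarmed vials and confirm that the food reaches 29 °C. Try 0, 12, 24 and 48 hours. I'd expect a clear response by about 24.

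To quieten the controls, use females five to seven days old, keep about fifteen per vial with a few males, and flip every two days, then daily during induction. Shift controls lacking reaper alongside them, because 29 °C is itself a stress.

The quickest way to separate these causes is to stain that time course for cleaved Dcp-1 and phospho-histone H3. Dark guts with neither death nor extra mitoses point to genotype or induction. Death without GFP suggests you're early, whereas plenty of mitoses without GFP implicates the reporter. Bright controls with many mitoses really are stressed. Your fixation is reasonable, though anti-GFP will help if the signal is marginal.

Measure the same posterior region blind, treating each gut as one data point, and ask the postdoc for their exact induction time and food recipe. If the driver works but nothing dies, replace the reaper stock. Overnight feeding with Ecc15, or a day on 25 µg/ml bleomycin in 5% sucrose, gives you both a positive control and a fallback injury.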